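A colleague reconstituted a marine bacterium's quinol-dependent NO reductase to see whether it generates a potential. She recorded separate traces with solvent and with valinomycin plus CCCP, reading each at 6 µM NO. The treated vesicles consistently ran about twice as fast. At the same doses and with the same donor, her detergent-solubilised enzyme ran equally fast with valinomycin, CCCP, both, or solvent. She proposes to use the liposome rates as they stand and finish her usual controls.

Her plan is sound. The valinomycin and protonophore combination misleads when an ionophore inhibits the reductase itself, as valinomycin can with a quinol-dependent enzyme. That inhibition offsets the gain from uncoupling, and the remedy is to use a harmless protonophore alone. Her enzyme, however, is unaffected by either compound or their mixture in detergent, where there is no gradient to confuse matters. She has no reason to drop valinomycin or correct her rates.

She can proceed in the ordinary way.

1. Keep the slopes already taken. NO above roughly 20 µM can preferentially inhibit uncoupled vesicles, but both of her readings come from the same low concentration. Following the remaining traces to exhaustion will show where her enzyme's optimum lies.

2. Divide each uncoupled rate by its coupled partner to obtain the respiratory control ratio. Report the mean and spread, together with the NO concentration and ionophore doses. Her doubling corresponds to a ratio of about 2.

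3. Repeat the measurement with a second electron donor system, since donor chemistry can create a gradient of its own. Menadione with dithiothreitol and phenazine methosulfate with ascorbate make a suitable pair of systems.

4. Assay liposomes containing a non-electrogenic, cytochrome c-dependent NO reductase under matched conditions. They should not speed up on uncoupling.

5. If she goes on to compare preparations, co-reconstitute an aa3-type cytochrome c oxidase and divide the ratio for NO by the ratio for oxygen. This accounts for batch quality, although the two enzymes will mostly sit in different vesicles.

If the donor controls pass, she can report that the twofold stimulation supports electrogenic turnover. The claim should stop there, since this measurement neither demonstrates proton pumping nor identifies a route for protons through the protein.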